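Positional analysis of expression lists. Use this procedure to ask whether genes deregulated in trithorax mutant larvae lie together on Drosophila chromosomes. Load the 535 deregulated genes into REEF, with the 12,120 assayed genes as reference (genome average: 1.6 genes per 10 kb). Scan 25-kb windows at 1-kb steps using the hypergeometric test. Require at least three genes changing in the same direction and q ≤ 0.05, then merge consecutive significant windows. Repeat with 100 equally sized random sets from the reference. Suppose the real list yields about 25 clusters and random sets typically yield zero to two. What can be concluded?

Your fixed windows will hold more genes in gene-rich regions, which makes three hits easier to reach there. However, the hypergeometric test conditions on the number of assayed genes in each window, and your random sets come from the same gene positions. Any remaining density effect, along with the effects of overlapping and merging windows, therefore appears in the random counts too. At zero to two clusters, it is far too small to explain 25. Power does still vary with density, so I wouldn't treat the gene density of the detected clusters as a finding without a matched comparison.

What the random sets don't reproduce is that real deregulated genes must be detectably expressed, and that neighbours often share tissue specificity or descend from tandem duplications. Expression bias alone would need to raise the background more than tenfold, which seems unlikely. Shared regulation and duplication could account for a good number of the clusters, but those would be explanations for real physical clustering. Collapsing tandem families and rerunning the scan would show how much they contribute.

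You can conclude that genes deregulated in trithorax mutant larvae lie together, changing in the same direction, much more often than randomly chosen assayed genes do. If none of the 100 random sets reaches your count, the empirical P value is about 0.01, the limit of that simulation, and probably only a couple of the 25 clusters at most are chance calls. The analysis doesn't establish that Trithorax acts directly on these regions or that such clustering is peculiar to this mutant.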